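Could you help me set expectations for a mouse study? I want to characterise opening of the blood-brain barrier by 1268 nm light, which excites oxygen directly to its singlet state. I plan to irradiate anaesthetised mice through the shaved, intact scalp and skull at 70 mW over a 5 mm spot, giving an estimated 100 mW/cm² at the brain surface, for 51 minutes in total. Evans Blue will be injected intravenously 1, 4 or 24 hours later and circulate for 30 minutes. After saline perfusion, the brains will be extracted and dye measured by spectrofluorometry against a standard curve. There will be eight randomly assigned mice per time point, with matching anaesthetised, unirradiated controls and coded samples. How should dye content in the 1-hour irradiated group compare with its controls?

The straightforward expectation is more Evans Blue in the irradiated brains. The dye travels bound to albumin, so controls should retain little after perfusion, whereas oxidative loosening of endothelial junctions would let it accumulate in the illuminated tissue. One hour is the likeliest of your time points to capture a transient opening.

Water also absorbs at 1268 nm, so could the leakage simply come from heating? That would generally require the brain to stay at around 40–42°C or above. With an absorption coefficient of roughly 1 per cm, 100 mW/cm² deposits about 0.1 W per cubic centimetre near the surface. Blood flow and conduction should limit the rise to roughly 1–2°C, allowing for some heat from the more strongly illuminated scalp. The temperature levels off within minutes, so it will not keep climbing for 51 minutes. The superficial cortex of an anaesthetised, shaved mouse also tends to start below core temperature. With normal body temperature maintained in both groups, it should stay short of the range that causes thermal leakage.

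Heating is therefore an unlikely explanation at this dose, and the original expectation holds. The 1-hour irradiated group should contain more dye per gram of brain than its controls, with leakage concentrated beneath the spot. The size of the increase can't be calculated from these settings, but a clear rise would be reasonably read as light-induced opening of the barrier.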